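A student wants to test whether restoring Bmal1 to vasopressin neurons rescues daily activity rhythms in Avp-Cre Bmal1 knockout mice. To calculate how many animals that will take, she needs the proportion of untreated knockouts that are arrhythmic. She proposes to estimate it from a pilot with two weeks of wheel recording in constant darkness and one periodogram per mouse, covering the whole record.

**1. Why might this pilot give her the wrong sample size?**

The proportion depends on when she looks. In one Avp-Cre BAC line on C57BL/6, housed singly with wheels, most knockouts lose a detectable running rhythm after around 10 to 20 days in darkness, while a minority keep it. Before that, activity is split and has a long period. A two-week periodogram draws heavily on those early days, so it can underestimate the eventual loss and distort her power calculation.

**2. How should she obtain the proportion?**

She should give knockouts and control littermates the same assay, prior lighting, time in darkness and scoring window. She then records about four weeks of darkness, runs a periodogram on each mouse's last seven days, and locates any loss on its actogram. After confirming that controls score as rhythmic and mutants run enough to be scored, she reports the fraction still rhythmic, naming the assay and window. One minus that fraction goes into her calculation. This schedule is usable, though not demonstrably the best, and seven days may be too few to reveal a faint rhythm.

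**3. Can she treat a lost wheel rhythm as behavioral arrhythmicity?**

Not without checking. Most of these knockouts appear to retain weak home-cage rhythms, and it remains open whether the assay or differences in cohorts and scoring explain that. Laboratories also get different results. She should therefore extend the pilot to five weeks, randomize both genotypes to cages with or without wheels, fit motion sensors to all, and score the first and last 7 and 14 days.

If most mutants lose wheel rhythms while most wheel-free mutants stay rhythmic in identical windows, the assay matters and she reports both. If both groups fade, or both fail only in short windows, she matches timing without blaming wheels. If rhythms persist, either assay serves. She then sizes the rescue experiment for the exact assay and window it will use.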